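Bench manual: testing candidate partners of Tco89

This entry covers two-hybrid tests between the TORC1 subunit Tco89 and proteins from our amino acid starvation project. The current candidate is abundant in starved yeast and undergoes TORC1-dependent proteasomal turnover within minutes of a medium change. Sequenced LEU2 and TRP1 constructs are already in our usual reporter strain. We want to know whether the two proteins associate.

1. Protect the prey with MG-132, because fresh agar supplies the very nutrients that eliminate it. Avoid starting with rapamycin, which perturbs the bait's complex and halts growth at stabilizing doses.
2. Prepare −Leu/−Trp dextrose agar, plus versions also lacking either histidine or adenine. Single selections preserve faint signals.
3. Supplement each liter at 55°C with 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. The final levels are 75 µM inhibitor, 0.5% DMSO and 0.003% SDS. Uptake is poor without SDS.
4. Also pour DMSO/SDS plates, which reveal whether sickly controls call for less drug.
5. Spot the pair and both positive and negative controls in tenfold steps from OD600 1, so growth differences are visible. Allow three days at 30°C.
6. Accept growth above the negative control only when −Leu/−Trp growth is comparable. Seek biochemical support, since the drug acts broadly.
7. Trust a blank only after a blot shows increased prey. This dose has had little testing.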